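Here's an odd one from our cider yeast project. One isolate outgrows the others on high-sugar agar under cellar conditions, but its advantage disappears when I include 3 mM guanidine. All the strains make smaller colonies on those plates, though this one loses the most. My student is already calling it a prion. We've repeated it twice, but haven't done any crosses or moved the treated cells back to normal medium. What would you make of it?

My first bet is that this isolate is simply more sensitive to guanidine in the cold. Although 3 mM is nearly harmless at 30°C, it can inhibit wild-type lab strains at about 22°C. Cider isolates may differ, but everything growing worse on your cellar plates fits, and high sugar may add to the toxicity. To check, spot dilutions with and without drug at cellar temperature and 30°C. Divide each strain's growth with drug by its growth without, and compare those ratios at each temperature.

A prion remains possible, but curing would persist after the drug is gone. Passage the isolate and a comparison strain three times on YPD with and without 3 mM guanidine at 30°C, then once without drug. Retest several clones on drug-free high-sugar agar under cellar conditions, excluding petites by checking growth on glycerol.

If the advantage returns, drug sensitivity explains your result. If it stays lost only in treated clones, confirm with transient dominant-negative Hsp104, then test transmission by crossing or cytoduction before calling it a prion.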